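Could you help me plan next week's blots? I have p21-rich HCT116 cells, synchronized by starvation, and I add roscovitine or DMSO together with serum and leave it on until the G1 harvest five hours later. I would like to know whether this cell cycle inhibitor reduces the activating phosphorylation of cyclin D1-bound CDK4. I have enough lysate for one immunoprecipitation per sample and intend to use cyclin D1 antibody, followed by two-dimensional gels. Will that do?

Precipitate cyclin D1 as planned, and divide the most acidic CDK4 spot, the T172-phosphorylated form, by total CDK4 on each gel. Compare treated and DMSO samples across independent cultures, noting recovery. This pull-down can miss inhibition by palbociclib, which apparently leaves phosphorylated CDK4 in p21-free complexes, so that only a p21 pull-down shows the decrease. You are instead using roscovitine throughout stimulation. Sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in cyclin precipitates too. Your single precipitation answers your question, and a lower fraction can be read as reduced activation.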